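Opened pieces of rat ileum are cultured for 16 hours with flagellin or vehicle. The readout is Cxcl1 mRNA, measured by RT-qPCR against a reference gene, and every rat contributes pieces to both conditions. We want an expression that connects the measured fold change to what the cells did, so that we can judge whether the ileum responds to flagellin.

A ratio near one from the lifted tissue could wrongly label the ileum unresponsive. Villi break off during culture, carrying epithelial and immune cells into the medium.

Let shed villi hold a share w of baseline target transcripts and respond F-fold, while the wall stays constant. Assume equal shedding and stable reference expression. Baseline abundance is w + (1 − w), and treated abundance is wF + (1 − w). Three ratios follow:

- The wall alone gives 1.
- Everything combined gives 1 + w(F − 1).
- The villi alone give F.

With hypothetical values of w = 0.05 and F = 7, pooling yields only 1.3. The villi therefore need their own tube.

Spin the medium and rinses, starting at 500 × g for five minutes at 4 °C, and extract pellet and wall separately. Calculate 2^−ΔΔCq per fraction within each rat. Because F can be larger in villi from pieces bearing Peyer's patches, pair pieces by patch status.

The supporting evidence is limited and comes from mice, so check microscopically that rat pellets contain villi.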